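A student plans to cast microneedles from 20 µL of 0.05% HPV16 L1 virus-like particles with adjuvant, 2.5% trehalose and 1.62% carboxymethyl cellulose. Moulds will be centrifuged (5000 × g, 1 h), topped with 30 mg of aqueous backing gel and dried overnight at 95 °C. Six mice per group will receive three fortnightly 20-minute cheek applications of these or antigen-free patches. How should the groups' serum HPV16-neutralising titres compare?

HPV16 particles induce neutralising antibodies through conformational epitopes on folded L1. Could casting damage these? Spinning at 5000 × g is mild, and gentle drying in trehalose and cellulose generally protects proteins. Overnight drying at 95 °C is the real problem. L1 unfolds and aggregates at roughly 60–80 °C in water, and the wet gel will get hot before a protective sugar glass forms.

Both groups should therefore have neutralising titres at or near background. Antibodies binding denatured L1 may appear, but adjuvant and boosting cannot restore lost epitopes. The student should dry the patches at room temperature with desiccant and check redissolved needles with a conformation-specific antibody before immunising.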